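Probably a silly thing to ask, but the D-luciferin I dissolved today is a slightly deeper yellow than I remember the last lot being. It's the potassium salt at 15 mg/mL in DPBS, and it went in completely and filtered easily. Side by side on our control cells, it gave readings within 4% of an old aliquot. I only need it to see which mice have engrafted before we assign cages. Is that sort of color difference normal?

Yes, that's normal. D-luciferin potassium salt varies from pale to a fairly definite yellow between lots, and small differences in pH or trace impurities can change the shade without affecting performance. Yours dissolved completely and read within 4% of the old aliquot, which is about pipetting error, so go ahead and use it.

For the engraftment check, give the usual 150 mg/kg IP, which is 200 µL for a 20 g mouse, and image about 10 to 15 minutes later. If a mouse comes up blank, reinject and reimage it before excluding it, since an IP injection occasionally misses. Freeze the remaining solution in single-use aliquots, protected from light.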